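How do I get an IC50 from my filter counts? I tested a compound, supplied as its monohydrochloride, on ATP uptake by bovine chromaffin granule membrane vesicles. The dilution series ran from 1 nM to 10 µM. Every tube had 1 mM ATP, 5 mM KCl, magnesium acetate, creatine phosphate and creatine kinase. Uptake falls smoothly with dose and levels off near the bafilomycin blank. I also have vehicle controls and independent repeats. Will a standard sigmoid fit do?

A standard fit is fine. Counterions matter in this assay when they add millimolar chloride, which can carry uptake past its ATP-dependent optimum and mimic drug inhibition. Your highest dose adds just 0.01 mM, taking chloride from 5 to 5.01 mM, and ATP is constant. Neither the chloride level nor its optimum moves appreciably, so you can attribute the decline to the compound.

For each experiment, calculate percent activity = 100 × (sample − blank) / (vehicle − blank), using the bafilomycin tubes as the blank. Take care over this subtraction, because a sizeable share of the raw signal can be independent of the pump.

Next, fit activity = bottom + (top − bottom) / (1 + (dose / IC50)^h), where h is the slope factor. Check that the data define both plateaus and that the residuals show no trend. Fit independent repeats separately, average their log IC50 values, and convert the mean and confidence limits back to concentrations.

Report the result with your assay conditions. It describes inhibition of overall uptake, so identifying the compound's target would take separate experiments.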